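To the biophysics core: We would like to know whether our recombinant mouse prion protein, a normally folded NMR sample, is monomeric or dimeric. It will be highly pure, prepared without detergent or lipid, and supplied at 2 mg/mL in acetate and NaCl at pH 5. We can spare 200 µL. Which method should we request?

Sizing prion protein raises the question of what else travels with it. A solubilizer can carry stuck particles off a column and contribute its own signal. Large detergent-treated prions can thus elute near BSA, probably released by micelles that also dominate scattering. Labs' results are mixed, so those samples need checking by sedimentation.

That error requires micelles, and your preparation contains nothing to form them. Request ordinary size-exclusion chromatography with multi-angle light scattering, whose mass does not depend on elution time. We will equilibrate in your buffer, inject 100 µL, and compare the measured mass with the calculated monomer mass. A dimer should give twice that value.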